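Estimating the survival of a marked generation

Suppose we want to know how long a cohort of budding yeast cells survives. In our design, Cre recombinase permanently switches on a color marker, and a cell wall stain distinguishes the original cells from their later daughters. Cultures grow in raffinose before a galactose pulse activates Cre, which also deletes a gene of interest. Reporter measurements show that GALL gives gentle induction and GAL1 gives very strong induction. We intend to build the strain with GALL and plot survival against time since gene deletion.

The survival curve is meaningful only if deletion happens during the pulse. Cells that recombine earlier enter the experiment having already lived without the gene, and nothing in their color reveals this. The deciding property of the promoter is therefore its activity in raffinose.

Induced strength is a poor guide to that activity. GALL reaches only about a fiftieth of GAL1's output, yet it is the leakier of the two in raffinose. Full repression by Gal80 requires a pair of adjacent Gal4 sites, and the loss of one in GALL is the probable cause. Glucose conceals the defect by adding repression through Mig1. The better starting design is a single copy of full-length GAL1, with a shorter pulse or destabilized Cre if output proves excessive.

To confirm the choice, place each candidate upstream of a fluorescent protein with no degron, and verify that one copy has integrated. A stable protein accumulates enough to reveal faint transcription. Measure steady-state fluorescence in each medium the cells will meet before the pulse, alongside reporter-free cells in that medium. Then compute

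leak = (uninduced signal − matching background) / (fully induced GAL1 signal − matching background).

The reporters must be identical or cross-calibrated. Apply the same test to doxycycline or estradiol systems, which can leak more than either GAL promoter.

Next, use a destabilized reporter to watch individual cells turn on and off. Select the least leaky promoter whose speed, strength and uniformity suit the pulse.

Fluorescence cannot supply a recombination rate, and rankings can vary between strains and constructs. Keep the final Cre strain on glucose, and score the marked fraction both after raffinose growth and in an unpulsed culture at the end of the experiment. If that fraction would distort the curve, reduce the time in raffinose or control Cre activity separately as well. Only then can the pulse serve as time zero.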